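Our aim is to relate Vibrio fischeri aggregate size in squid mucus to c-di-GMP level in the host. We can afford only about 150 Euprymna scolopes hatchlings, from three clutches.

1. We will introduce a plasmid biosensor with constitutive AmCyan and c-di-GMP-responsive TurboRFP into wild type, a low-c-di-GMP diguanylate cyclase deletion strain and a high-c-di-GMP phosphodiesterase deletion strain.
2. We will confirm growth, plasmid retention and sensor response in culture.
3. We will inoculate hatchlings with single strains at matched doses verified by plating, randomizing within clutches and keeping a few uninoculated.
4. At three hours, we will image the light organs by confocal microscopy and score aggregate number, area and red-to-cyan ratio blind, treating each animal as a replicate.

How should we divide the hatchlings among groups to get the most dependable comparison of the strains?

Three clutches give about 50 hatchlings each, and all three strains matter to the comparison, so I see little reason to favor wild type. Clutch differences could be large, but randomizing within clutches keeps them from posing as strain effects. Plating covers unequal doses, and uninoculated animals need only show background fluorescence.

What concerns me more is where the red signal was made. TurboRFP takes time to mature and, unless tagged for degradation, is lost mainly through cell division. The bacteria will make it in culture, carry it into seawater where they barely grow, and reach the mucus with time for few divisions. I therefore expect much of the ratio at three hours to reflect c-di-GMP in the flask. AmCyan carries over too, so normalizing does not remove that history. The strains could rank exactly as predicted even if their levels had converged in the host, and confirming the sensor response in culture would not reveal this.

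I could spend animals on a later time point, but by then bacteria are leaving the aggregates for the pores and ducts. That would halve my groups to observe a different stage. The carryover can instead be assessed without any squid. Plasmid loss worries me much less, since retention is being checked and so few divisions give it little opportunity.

But is all that accumulated TurboRFP harmless? The high strain should make the most, so an identical plasmid does not impose an identical load. If that load alters matrix production or adhesion in mucus, it could distort the size ranking while growth in culture looks normal. With the sensor in every inoculum, I could not separate that from an effect of c-di-GMP.

That risk is worth spending animals on. In each clutch I would give ten hatchlings per strain a version carrying only constitutive GFP, give six per strain the sensor version, and keep two uninoculated, imaging all at three hours. The thirty GFP animals per strain would supply aggregate counts and areas. The eighteen sensor animals would supply ratios, provided their aggregates resemble that strain's GFP aggregates in number, size and compactness. I would check the high strain first, and treat its level in the host as unmeasured if the versions disagree. Imaging each sensor inoculum before and after three hours in seawater would address carryover without using more squid.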